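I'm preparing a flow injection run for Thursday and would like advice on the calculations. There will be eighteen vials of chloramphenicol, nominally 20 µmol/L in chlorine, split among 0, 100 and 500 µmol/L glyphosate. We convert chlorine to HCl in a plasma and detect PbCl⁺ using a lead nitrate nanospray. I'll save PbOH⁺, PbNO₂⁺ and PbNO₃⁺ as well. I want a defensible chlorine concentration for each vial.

Add spiked and unspiked pairs to Thursday's queue, because the reagent ion traces won't reliably size your correction. At your highest glyphosate level, expect them to dip nearly a third at the apex while PbCl⁺ area falls about a tenth. Correcting by the dip would put you about 30% above the chlorine added.

Run 1 mmol/L lead nitrate with 90 mL/min plasma oxygen. At each glyphosate level, including zero, inject the background solution alone and with 20 µmol/L added chlorine. Take the area difference within each pair, then divide by the difference for clean solvent.

Include the 100 µmol/L pair. Chlorine looks unaffected there, but reagent ions slip about a tenth, and chlorine impurity could be masking a small loss.

This is a sensible default, although it isn't proven to beat scaling for accuracy. Calibrate the glyphosate-free vials externally, along with any group whose ratio is within your tolerance of one. For the rest, make standards in the same glyphosate lot and concentration, and subtract the matching blank.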